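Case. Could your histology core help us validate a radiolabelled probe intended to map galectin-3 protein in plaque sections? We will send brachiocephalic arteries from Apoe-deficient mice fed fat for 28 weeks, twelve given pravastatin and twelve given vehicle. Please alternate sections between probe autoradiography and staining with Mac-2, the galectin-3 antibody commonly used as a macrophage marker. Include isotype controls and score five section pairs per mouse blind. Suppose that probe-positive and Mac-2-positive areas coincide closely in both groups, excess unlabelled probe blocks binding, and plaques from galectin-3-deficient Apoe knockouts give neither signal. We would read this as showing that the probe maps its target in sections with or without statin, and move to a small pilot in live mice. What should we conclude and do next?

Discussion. The claim I need to test is that the probe maps galectin-3 protein in sections. I start in the artery, where 28 weeks of fat feeding produces plaques containing macrophages, altered smooth muscle cells and necrotic material. As I understand its biology, galectin-3 can come from more than one cell type and can be secreted. Pravastatin might also change how much each macrophage makes, so Mac-2 could misrepresent macrophage numbers in treated mice.

Does that hurt this validation? Mac-2 recognises galectin-3 itself, so any change in the protein's source or amount should reach both readouts. It would matter for a claim about macrophage burden, but they are making none, and I can drop it.

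The artery is then cut, and neighbouring sections go to different assays. They contain slightly different cells, and autoradiography has coarser resolution than staining. Processing could also wash out some soluble protein. Differences between the assays would mostly weaken agreement, though, and the supposed agreement is close across five blindly scored pairs per mouse, with twelve mice in each group.

Next the probe meets the tissue. It could stick to lipid or debris in the same regions that the antibody stains, creating a coincidental match. Competition by unlabelled probe shows that binding is saturable, although that alone would leave room for another galectin. The knockout plaques answer this, because they supply plaque tissue without the target and give neither signal. Isotype controls address nonspecific antibody binding as well.

Could the statin create a new binding site absent from those knockouts? It would have to be blockable and sit just where galectin-3 sits in treated plaques. Nothing here suggests such a coincidence.

That leaves delivery, clearance and blood background in a living animal, which sections cannot establish and which the proposed pilot would begin to test. On these results I would be confident that the probe maps galectin-3 in plaque sections with or without pravastatin. I would accept the histology as specified and have them proceed to the small pilot in live mice.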